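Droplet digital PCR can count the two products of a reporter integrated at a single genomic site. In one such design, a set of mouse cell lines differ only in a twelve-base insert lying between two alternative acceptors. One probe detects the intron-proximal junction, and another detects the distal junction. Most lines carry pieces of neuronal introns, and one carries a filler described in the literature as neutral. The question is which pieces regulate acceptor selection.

Begin with what the droplets supply. Poisson-corrected counts give the fraction f = distal / (distal + proximal). Every line contains some insert, and removing it would alter the spacing, so the fraction for a truly inert insert is never observed directly. It must be inferred from other sequences.

Now consider what a filler contains. Twelve bases hold eight five-base words, seven six-base words and six seven-base words. That makes twenty-one chances, before counting junctions, to match one of hundreds of intronic motifs. Clearing the filler of exonic signals does not remove those chances. A match will probably weaken the proximal acceptor and raise f, and that rise is then subtracted from every candidate, however exact the counting. A piece that equals the filler is therefore unresolved, and may be a suppressor if the filler is one.

Five requirements follow.

1. Because any word may act, check fillers and junctions against exonic enhancers, exonic silencers and entire families of conserved intronic motifs. To build a missing catalog, tally five- to seven-base words across mammalian alignments, within 400 intronic bases on both sides of internal exons. Keep those conserved more often than their same-length peers (chi-squared, Bonferroni-corrected p below 0.001).
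2. Because catalogs are incomplete, make lines for six to nine unrelated twelve-base fillers, with three independent transfections each. This is the essential step, since only different sequences reveal sequence-dependent bias.
3. Because discarding inconvenient fillers would bias the answer too, reclassify only those whose motif predicts their observed shift. Disclose this, and display unexplained outliers.
4. Because no single filler defines zero, test pieces against the remaining fillers' average, say by t test at p below 0.01, and size effects against filler-to-filler variation.
5. Because some bias may persist, see which calls also hold against the most suppressive filler left.

Position, neighboring sequence and cell type can alter both direction and strength, so the bias has to be measured in these lines. The conclusions apply to the reporter and leave each piece's native role open.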